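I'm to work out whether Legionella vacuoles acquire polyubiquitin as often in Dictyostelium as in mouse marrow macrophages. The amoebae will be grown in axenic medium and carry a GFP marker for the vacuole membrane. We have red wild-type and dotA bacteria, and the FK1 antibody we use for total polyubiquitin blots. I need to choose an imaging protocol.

So I'd be using a probe for something found all over a cell to detect one thin layer of it, in two very different cells. A thin layer registers only if it rises above the variation around it. Equal layers can therefore earn unequal scores.

The macrophage cytosol should be dim with FK1, but I don't know about our amoebae. If theirs is bright, I'll miss coated vacuoles and may decide that recruitment is mainly a mammalian trait.

This is only a possibility. Intact marrow macrophages and U937 cells generally give 55–80% or so with wild type. Masking in U937 varies by lab, and the evidence for it in fly Kc167 cells is very thin. I'll have to look for myself.

Intact cells come first, then, with wild type and dotA in each host and one unsaturated imaging setting. If I can readily tell the strains apart, that's my protocol.

If the cytosol drowns out wild type, I'll gently break both hosts in cold, isotonic buffer with protease and deubiquitinase inhibitors and no detergent, watching breakage under the microscope. I'll spin the postnuclear supernatants onto coated coverslips, fix, stain, and score 100 or more membrane-bound vacuoles per replicate, checking that the macrophages match their intact score.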